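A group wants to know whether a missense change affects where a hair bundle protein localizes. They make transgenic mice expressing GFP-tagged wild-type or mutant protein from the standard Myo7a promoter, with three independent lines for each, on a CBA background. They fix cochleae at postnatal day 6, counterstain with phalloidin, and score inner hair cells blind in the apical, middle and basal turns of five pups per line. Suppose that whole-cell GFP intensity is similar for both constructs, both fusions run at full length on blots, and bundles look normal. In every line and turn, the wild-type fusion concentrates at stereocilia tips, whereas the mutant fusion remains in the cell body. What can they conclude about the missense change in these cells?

The two fusions differ by one residue, are present at similar levels and run at full length, so the question is whether anything else could produce such different distributions.

Take supply first. A hair bundle occupies roughly a percent of the cell's volume, and the tips are a small fraction of that. Lighting them up should therefore need only a little of the available protein. A twofold expression difference might dim the tips, but would hardly empty them. Nor is overexpression a good explanation, since saturating the tip sites would leave bright tips alongside a bright cell body.

Timing could matter if the mutant simply arrived late. However, diffusion or motor transport along a few microns of stereocilium should take seconds to minutes, while this promoter has been active for days. The base is also a couple of days more mature than the apex, yet both give the same result. A delay long enough to explain that would itself be a substantial targeting defect.

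Insertion sites can distort expression, but six independent lines would be unlikely to sort by construct accidentally. The tag is shared and permits wild-type targeting, the blots argue against free GFP creating the cell body signal, and normal bundles mean there are tips to reach. Blind scoring covers observer expectation.

The native protein is presumably still present and could outcompete a weakly binding mutant. That would still reflect an effect of the substitution, because the wild-type fusion faces the same competition and succeeds. It only limits predictions about animals carrying the mutant alone.

I would conclude, with high confidence, that the missense change impairs the protein's accumulation at stereocilia tips in these day 6 inner hair cells, leaving the tagged protein in the cell body. That statement needs no further control. Whether the failure lies in folding, transport or anchoring, and whether it affects hearing, are separate questions.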